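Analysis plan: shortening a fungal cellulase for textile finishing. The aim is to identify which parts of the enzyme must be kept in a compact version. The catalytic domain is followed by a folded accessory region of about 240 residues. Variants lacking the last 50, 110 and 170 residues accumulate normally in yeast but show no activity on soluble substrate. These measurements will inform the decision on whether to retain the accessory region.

Assay the catalytic domain with the accessory region entirely removed before making that decision. The existing variants all retain an incomplete fold that might inactivate the enzyme, so a shorter protein could be active again. We will cut at three positions near the predicted boundary and report background-corrected activity as a percentage of full length. Activity confirmed in independent transformants will establish dispensability on this substrate. Recovery is not assured, and failure at every boundary, with normal abundance and evidence of folding, will favor retention. Partial deletions alone will be scored as unresolved.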